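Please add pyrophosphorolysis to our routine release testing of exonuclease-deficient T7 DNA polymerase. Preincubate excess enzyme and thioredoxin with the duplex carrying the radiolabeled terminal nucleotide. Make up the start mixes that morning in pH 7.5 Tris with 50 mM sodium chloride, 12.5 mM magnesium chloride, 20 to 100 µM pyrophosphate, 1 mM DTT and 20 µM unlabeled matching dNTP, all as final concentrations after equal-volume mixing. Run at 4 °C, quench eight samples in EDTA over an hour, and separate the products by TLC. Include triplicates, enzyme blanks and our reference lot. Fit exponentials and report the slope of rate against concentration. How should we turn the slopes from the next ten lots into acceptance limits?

With enzyme in excess, the slope should reflect how efficiently bound polymerase uses pyrophosphate, provided the concentration I plot is the one in the tube. It will say little about the fraction of active enzyme, so it cannot replace our potency assay. Reversal by reincorporation doesn't worry me much, since the unlabeled dNTP dilutes the released label. Residual exonuclease would give labeled monophosphate, which TLC separates from the triphosphate I'll quantify.

Magnesium pyrophosphate could precipitate in the double-strength mixes. They are fresh and dilute, though, and shared by the test and reference lots, so I would expect any serious loss to show as curvature in both rate plots.

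What the lots don't share is their impurities. Each brings its own trace of host protein, which could include inorganic pyrophosphatase. With so much enzyme, abundant magnesium and only 20 µM pyrophosphate, an amount invisible on a gel could consume much of the substrate within an hour, even at 4 °C. The reaction would level off early and might still fit an exponential, giving a wrong rate. Blanks without enzyme would miss this, triplicates would agree, and the reference only speaks for its own purification. I don't know that our lots are contaminated, but if they vary, I could build that variation into limits too wide to catch a defective polymerase.

I'll therefore add one qualifying check for every lot, including the reference: incubate the enzyme and thioredoxin at assay concentrations with 20 µM radiolabeled pyrophosphate in reaction buffer, without DNA, for the same cold hour, and measure phosphate formation by TLC against buffer alone. Lots losing more than about 5% get investigated and stay out of the baseline. Once ten qualify, I'll divide each slope by its same-day reference slope and set provisional limits at the mean log ratio plus or minus three standard deviations, counting each lot once and converting back to ratios for the specification.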